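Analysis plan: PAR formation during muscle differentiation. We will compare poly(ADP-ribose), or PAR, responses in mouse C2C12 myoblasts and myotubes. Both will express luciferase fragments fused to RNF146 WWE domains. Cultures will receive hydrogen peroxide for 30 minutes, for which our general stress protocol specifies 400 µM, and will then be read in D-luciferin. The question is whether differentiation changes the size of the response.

The comparison dose will come from a titration, since high peroxide can suppress this sensor's signal and understate a response. The turning point in muscle cells is unknown. Both cell states will receive vehicle and twofold steps spanning 3–400 µM, alongside matched cultures carrying nonbinding R163A in the WWE on the N-terminal luciferase fragment. Each reading will be divided by its own vehicle value. A sensor increase with an unchanged mutant will count as PAR, while a shared decrease will not count as PAR loss. We will compare myoblasts and myotubes at a dose where both curves are still climbing.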